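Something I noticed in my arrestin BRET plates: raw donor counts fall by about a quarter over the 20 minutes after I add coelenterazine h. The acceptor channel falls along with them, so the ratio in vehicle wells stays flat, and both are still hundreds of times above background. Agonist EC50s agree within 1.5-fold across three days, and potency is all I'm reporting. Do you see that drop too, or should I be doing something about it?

That drop is normal, and you don't need to change anything. Coelenterazine h is consumed by the luciferase and also oxidizes in buffer, so losing a quarter of the signal over 20 minutes is unremarkable.

Both channels fall in proportion, so the ratio cancels the decay, as your flat vehicle wells show. With counts hundreds of times above background and EC50s within 1.5-fold across three days, your potencies are fine to report. Keep reading at the same time after agonist addition, since apparent potency can shift as arrestin recruitment develops, and give that time in your methods.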